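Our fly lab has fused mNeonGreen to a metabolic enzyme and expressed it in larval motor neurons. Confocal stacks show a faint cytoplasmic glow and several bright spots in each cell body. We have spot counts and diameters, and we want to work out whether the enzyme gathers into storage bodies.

The microscope detects the fluorophore, so a spot can arise from clustering of either the enzyme or its tag. In C. elegans neuronal cell bodies, mNeonGreen alone forms largely immobile foci despite being monomeric in vitro. These are prominent when it is overexpressed and weaker at single copy. That evidence is limited and does not cover flies, so both explanations remain open.

A useful test must separate them. Lowering expression or switching termini keeps both enzyme and tag, so either explanation allows the spots to persist. Each component must be removed in turn.

First remove the enzyme. Express mNeonGreen alone, matching driver, expression level, neurons and age, and compare spot size and frequency in unsaturated images.

Then replace the tag with monomeric EYFP (A206K), which stays diffuse in worm neurons. Check that it does so in yours, and compare both fusions at similar, near-native expression. Avoid mCherry, which also aggregates.

Enzyme-driven spots should survive the swap, be absent with the tag alone, and agree with antibody staining. Until then, report possible tag aggregates.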